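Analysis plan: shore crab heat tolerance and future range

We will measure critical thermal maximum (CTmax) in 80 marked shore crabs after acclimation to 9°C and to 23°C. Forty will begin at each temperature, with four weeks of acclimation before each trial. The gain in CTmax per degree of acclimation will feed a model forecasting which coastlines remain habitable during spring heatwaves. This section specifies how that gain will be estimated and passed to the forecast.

We will fit CTmax ~ temperature × order + (1 | crab) and contrast the orders, with 95% confidence intervals, separately at 9°C and 23°C.

A pooled slope could mislead despite the balanced design. In Atlantic killifish, prior warm acclimation and testing leaves CTmax about 1°C higher after a month of cold, although warm values do not detectably depend on order. If slow reversal of warm acclimation is responsible, and crabs share it, warm-first crabs would yield flatter slopes. Matching results at 23°C will therefore not count as support for the cold values.

Before the main run, about 15 spare crabs will undergo the warm period, trial and cold month, then be tested on the same days as 15 matched crabs kept cold. Unless the interval excludes a gap that would move the forecast boundary, we will try six to eight cold weeks and recheck.

A cold gap in the final data would not identify the unbiased order. We will therefore run the forecast with each order's estimates, and classify a coastline as habitable only where both agree.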